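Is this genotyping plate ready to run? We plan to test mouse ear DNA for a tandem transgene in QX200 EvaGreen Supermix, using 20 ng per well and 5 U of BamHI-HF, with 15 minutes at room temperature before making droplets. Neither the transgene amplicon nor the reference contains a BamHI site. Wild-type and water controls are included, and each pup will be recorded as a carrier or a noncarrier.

Best answer: Most people would ask whether the enzyme destroys the target, but both your amplicons lack its site.

More interesting is that you expect an enzyme to work in another reaction's buffer, cooler than usual, with nobody checking. Such steps can fail unnoticed, and BamHI-HF does barely cut in this mix at room temperature. Unseparated repeats then share a droplet and count as one. Anyone measuring copy number should give it 15 minutes at 37 °C and verify cutting on a gel.

To mislead you, though, that undercount would have to change a call, and you only record whether the transgene is there. Twenty nanograms holds roughly 3,000 diploid mouse genomes. Even if every array counts just once, a carrier gives plenty of positive droplets, while a noncarrier stays at background. Run the plate as written and score it against your controls.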